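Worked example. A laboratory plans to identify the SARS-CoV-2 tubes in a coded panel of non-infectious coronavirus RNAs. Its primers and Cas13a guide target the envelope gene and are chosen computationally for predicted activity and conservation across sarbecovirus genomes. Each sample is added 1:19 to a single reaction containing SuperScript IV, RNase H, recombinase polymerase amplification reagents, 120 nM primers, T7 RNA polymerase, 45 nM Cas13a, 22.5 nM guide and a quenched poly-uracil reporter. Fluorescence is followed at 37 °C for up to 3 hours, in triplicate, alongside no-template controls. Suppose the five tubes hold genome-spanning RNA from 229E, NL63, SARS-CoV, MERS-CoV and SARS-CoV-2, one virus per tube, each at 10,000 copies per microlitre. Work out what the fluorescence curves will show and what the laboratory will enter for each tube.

A twentyfold dilution leaves 500 copies per microlitre in each reaction, which should be ample for recombinase amplification followed by T7 transcription and Cas13a detection. The outcome therefore depends on which viruses the primers and guide recognise.

Could another coronavirus match well enough to give a signal? The alphacoronaviruses 229E and NL63, and the merbecovirus MERS-CoV, have envelope genes too divergent to support both amplification and guide binding. SARS-CoV, however, is a sarbecovirus, and its envelope gene is roughly 94% identical to that of SARS-CoV-2. Selecting for conservation across sarbecoviruses favours precisely the stretches that the two share. Any remaining mismatch or two would probably be tolerated, at most delaying the signal at this input over three hours.

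The SARS-CoV and SARS-CoV-2 triplicates should therefore both rise well above background, probably within roughly the first hour, and approach a plateau. The other three tubes should track the no-template controls. Neither replication nor those controls will expose the misidentification, because the SARS-CoV signal comes from real, reproducible target recognition. Separating the two requires a second assay against a region specific to SARS-CoV-2, or sequencing.

The laboratory will enter 229E, NL63 and MERS-CoV as negative. If it equates fluorescence with SARS-CoV-2, it will enter two tubes as positive, one correctly and the SARS-CoV tube falsely. The justified entry for both is "sarbecovirus detected, virus not yet identified."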